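When is a red cell in a zebrafish not the macrophage it is supposed to be? The fluorescent reporter mpeg1:mCherry also colours some neutrophils at larval tail wounds, inflating macrophage counts until a second, green reporter exposes them. In general, a label's selectivity has to be established where it is used.

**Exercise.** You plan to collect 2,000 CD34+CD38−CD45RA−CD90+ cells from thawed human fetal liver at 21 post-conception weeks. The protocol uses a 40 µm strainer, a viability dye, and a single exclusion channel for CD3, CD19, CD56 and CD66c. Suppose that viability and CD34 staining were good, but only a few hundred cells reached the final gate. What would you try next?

**Solution.** The protocol trusts postnatal lineage labels in fetal tissue, where additional cell types may bear them. CD66c corresponds to the red reporter, granulocyte precursors to macrophages, and any positive stem cells to the misfiled neutrophils. Because this gate rejects cells, overcounting one population means losing the other. Thawing more vials would repeat the loss.

CD66c and CD33 are each expressed by many, possibly most, second-trimester liver CD34+ cells. Restain an aliquot with the exclusion antibodies in separate colours, setting boundaries with fetal fluorescence-minus-one controls. Gate the stem cell phenotype first, then measure what each antibody would remove. Drop CD66c unless it removes almost none, and recalculate your input from the revised gate frequency, viability, CD34 purity and recovery.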